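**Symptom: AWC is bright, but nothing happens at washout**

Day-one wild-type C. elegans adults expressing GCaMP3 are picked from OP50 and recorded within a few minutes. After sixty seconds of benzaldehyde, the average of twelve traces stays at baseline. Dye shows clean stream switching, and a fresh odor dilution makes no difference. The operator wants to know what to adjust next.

The few minutes between lawn and recording are the likeliest cause. In freshly fed adults, the rise after a brief odor pulse can be missing altogether, so a working rig can give a mean near zero.

**Check:** Leave sibling worms on a plate without bacteria and image them later in the same session. A response clears both the indicator and the delivery system. Make this comparison yourself, as not every lab finds the same feeding effect.

**Fix:** Make food deprivation a timed step. The necessary duration is unsettled, so test separate sets of at least ten worms at 0, 15, 30, 60 and 120 minutes, including time in the chip. Keep the shortest dependable interval for all groups. More concentrated odor is unlikely to substitute for it.

**Confirm:** Using a fixed baseline F₀, compare individual peaks of (F − F₀)/F₀ with buffer-only switches. Noise yields positive peaks, and prolonged starvation may add spontaneous ones. The original flat traces do not show that fed worms cannot smell.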